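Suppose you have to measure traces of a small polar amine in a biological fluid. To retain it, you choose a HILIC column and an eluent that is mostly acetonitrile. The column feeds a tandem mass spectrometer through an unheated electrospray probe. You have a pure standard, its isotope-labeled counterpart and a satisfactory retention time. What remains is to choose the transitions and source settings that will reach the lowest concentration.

Choose your precursor from on-column full scans, comparing [M+H]⁺ with the acetonitrile adduct 41 units higher at several nebulizer and LC flows. Raising either flow can move nearly everything into the adduct, so tuning for total signal can erase the ion you meant to monitor. If the adduct stays dominant under strong drying, select it for both analyte and labeled standard, and measure skeletal fragments. You may reach severalfold lower concentrations. This rests on narrow evidence, so try both precursors in spiked matrix and keep the better one.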